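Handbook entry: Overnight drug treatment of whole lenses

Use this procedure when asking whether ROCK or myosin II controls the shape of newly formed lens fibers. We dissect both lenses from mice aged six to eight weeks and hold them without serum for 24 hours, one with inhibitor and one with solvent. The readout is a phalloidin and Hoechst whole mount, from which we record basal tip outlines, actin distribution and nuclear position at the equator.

1. Put 1 ng/mL FGF2 in every well, using 10 µL of 1 µg/mL stock per 10 mL. This keeps young fibers close to normal. Never substitute the explant differentiation dose of roughly 100 ng/mL, because just 5–25 ng/mL tightens packing and suppresses protrusions enough to risk concealing drug effects.
2. Use M199 with 0.1% BSA, 2 mM L-glutamine and antimicrobials throughout. Match DMSO at 0.2% or less, which lenses tolerate.
3. Begin with 50 µM Y27632 or 40 µM (S)-nitro-blebbistatin and confirm tolerance. Familiar doses can be excessive: fibers appear abnormal at 100 and 50 µM, respectively.
4. Incubate at 37°C in 5% CO₂, then fix in 10% neutral buffered formalin for three hours to overnight. Fix some uncultured lenses too, as the standard for normal shape.
5. Stain, then compare controls with that standard, starting at the fulcrum. Spiky hexagons suggest insufficient FGF2, while squeezed tips and lost posterior lamellipodia suggest excess.
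6. Repeat this check for each FGF2 lot, since the dosing evidence is limited. Resolve mismatches by testing 0, 0.5, 1 and 5 ng/mL.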